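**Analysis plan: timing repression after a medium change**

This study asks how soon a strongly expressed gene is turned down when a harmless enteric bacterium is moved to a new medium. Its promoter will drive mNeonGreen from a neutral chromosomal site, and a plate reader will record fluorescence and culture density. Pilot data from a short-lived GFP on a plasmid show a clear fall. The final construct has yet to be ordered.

The pilot used many gene copies, whereas the final reporter will have one. A degradation tag that suited the plasmid therefore cannot simply be carried over. Even mid-strength AAV can push a strongly driven chromosomal reporter down to background, and mNeonGreen is particularly vulnerable to tags.

We will order the ASV version for a ClpXP-positive host, anticipating a half-life near one hour at the cost of somewhat under half the signal. These expectations have not held uniformly across labs, so validation comes first.

An untagged fusion at the same site and a nonfluorescent strain will establish the usable range. For every growth phase sampled, we will arrest translation in susceptible cells with chloramphenicol and spectinomycin, then collect three hours of readings ten minutes apart. Half-life will be the time needed for the tagged-to-untagged ratio to halve, using background-corrected fluorescence per optical density. Once the reporter has followed an established shutoff, we will time the response to the new medium, allowing for protein decay and growth dilution.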